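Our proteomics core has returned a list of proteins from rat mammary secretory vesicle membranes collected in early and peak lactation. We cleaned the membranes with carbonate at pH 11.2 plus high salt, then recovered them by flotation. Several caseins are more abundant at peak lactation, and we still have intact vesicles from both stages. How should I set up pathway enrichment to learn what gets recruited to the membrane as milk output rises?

Rebuild the input list first. Vesicles loaded with casein retain some soluble contents after carbonate, even with salt, saponin and DTT, and flotation carries part of that residue along. Apparent recruitment could simply reflect more leftover cargo.

Use saponin under conditions that break up casein micelles. For each stage, put 100 µg of vesicle protein in 250 µl of 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% Tween 20 and 0.1% saponin, with protease inhibitors. Hold at 4°C for 30 minutes, pellet for an hour at 110,000 g, and wash. Load in 60% sucrose beneath 40% and 10% layers, then spin for 15 hours at 35,000 g.

Against an unpermeabilised control, look for floating calnexin and essentially complete release of luminal protein disulfide isomerase. Expect to lose β-casein and keep some αs1-casein. Then resubmit the floating membranes, telling the core about the detergents, and run enrichment with all detected proteins as background. The improvement is supported only by qualitative rat blots, so verify other cargo individually.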